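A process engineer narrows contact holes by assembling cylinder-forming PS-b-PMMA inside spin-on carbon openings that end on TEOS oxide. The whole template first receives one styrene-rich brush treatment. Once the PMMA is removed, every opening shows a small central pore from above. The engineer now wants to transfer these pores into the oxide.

Question 1. Does one brush treatment give the walls and floor the same preference?

It need not, since carbon can become PS-wetting while TEOS stays PMMA-wetting. Test bare and brushed coupons of each by annealing a lamellar PS-b-PMMA film 1.25 periods thick. With PS at the free surface, islands signal PS wetting and holes signal PMMA wetting. Bare oxide provides a PMMA-wetting reference.

Question 2. If the walls prefer PS and the floor prefers PMMA, where does the cylinder end?

Although the floor might seem certain to anchor it, expect it to stop tens of nanometers short. The floor acquires a separate PMMA coating, whose attached PS blocks accumulate into a plug. An etch sized for the brush therefore leaves the pore closed.

Question 3. How should the engineer set up the transfer?

The engineer should measure the residue by cross-sectional TEM for this geometry and fill. Directional oxygen etching should last for that thickness divided by the in-hole rate, plus overetch, provided enough mask survives. Fluorocarbon etching, stripping and inspection of the oxide holes follow.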